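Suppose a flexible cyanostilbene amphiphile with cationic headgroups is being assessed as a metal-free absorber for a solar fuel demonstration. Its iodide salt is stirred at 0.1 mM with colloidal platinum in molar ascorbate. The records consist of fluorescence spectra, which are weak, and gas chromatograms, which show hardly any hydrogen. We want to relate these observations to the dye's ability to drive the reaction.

Free molecules lose excitation through motion, so approximately, rate = k × f, where f is the aggregated fraction and k is the aggregates' activity. Aggregation depends on pairing with charge-diffuse anions. Ascorbate, thousands of times more abundant than iodide here, probably displaces it, so f can approach zero despite high ionic strength. A low rate therefore says little about k.

Raise f by titrating sodium iodide into this medium until emission plateaus, trying around 25 mM; platinum still works. Preserve k by mixing quickly, since annealing can cost roughly tenfold. Evidence covers one dye family, so compare preparations yourself.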